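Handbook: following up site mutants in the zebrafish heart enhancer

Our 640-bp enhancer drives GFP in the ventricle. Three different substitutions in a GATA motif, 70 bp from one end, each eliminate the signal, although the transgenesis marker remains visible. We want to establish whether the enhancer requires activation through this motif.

1. Truncate past the motif and its neighbors, testing beside wild type. All three substitutions could create local damage that disables an otherwise sufficient remainder. Reduced expression after truncation supports activating input.
2. If GFP persists, invert 50–80 bp around the motif, with and without a substitution. Expression from both supports local disruption.
3. Before dismissing activation, especially if inversion fails to rescue, mutate neighboring sites alone and with the original substitution. Increased or restored GFP suggests that truncation concealed a real activator by also removing a repressor.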